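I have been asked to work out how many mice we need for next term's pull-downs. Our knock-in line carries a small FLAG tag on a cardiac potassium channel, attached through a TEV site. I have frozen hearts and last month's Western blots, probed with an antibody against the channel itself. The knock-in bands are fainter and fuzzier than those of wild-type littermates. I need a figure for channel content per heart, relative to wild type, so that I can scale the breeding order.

Scaling from those blots could have me breeding mice to cover a shortage that does not exist. Even a small tag can smear a band and make normal abundance look significantly reduced.

I will split fresh, undenatured lysates from both genotypes and incubate them with or without TEV. Once the FLAG signal has left the channel, I will blot all four conditions together with the channel antibody. My planning figure is mean knock-in signal divided by mean wild-type signal in the cleaved samples, normalized to loading. The order can wait for that.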